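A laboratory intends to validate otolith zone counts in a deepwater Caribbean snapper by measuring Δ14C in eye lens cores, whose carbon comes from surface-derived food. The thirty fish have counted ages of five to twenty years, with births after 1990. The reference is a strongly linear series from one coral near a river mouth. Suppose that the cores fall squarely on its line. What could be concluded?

Old carbon in deep water is the familiar objection, but sampling tissue built from surface food addresses it.

The less visible assumption is that a relation fitted to one recorder holds for a different one. Such a relation predicts the values its source would have had, so agreement can arise from two errors cancelling. Biochemists face a similar transfer with fluorescent redox sensors: attaching an enzyme can move the sensor's midpoint, and keeping the original value displaces every absolute result.

Here the coral supplies the original value and the lenses are the new material. A well-fitted coral series can exceed local otolith values by about 5‰, even where river water suggests the opposite. At a decline of 2.3‰ a year, fish underaged by two years would land on its line. Whether lenses show the same gap is unknown, so the match alone would leave the ages unvalidated.

The laboratory should determine the offset directly. It needs 25 to 30 known-age otolith samples from shallow-water fish of the region, spanning several sites and three decades. Archived adult edges, milled about 0.2 mm deep and dated to the midpoint of formation, will serve. It should fit 95% prediction intervals, compare slope and level with the coral, and check that lenses from known-age juvenile snappers fall within those intervals. If they do, the adult cores can be tested against the otolith line.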